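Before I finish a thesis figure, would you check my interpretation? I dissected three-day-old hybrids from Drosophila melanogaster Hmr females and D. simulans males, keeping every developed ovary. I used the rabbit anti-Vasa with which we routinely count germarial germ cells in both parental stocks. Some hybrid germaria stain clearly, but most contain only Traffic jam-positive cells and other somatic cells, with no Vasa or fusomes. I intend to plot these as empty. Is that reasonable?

That interpretation is sound, and you can make the figure from these data. False vacancies are a concern in this cross when the stain is the DSHB rat monoclonal. It detects only melanogaster Vasa, while hybrid germ cells may have only the simulans form at detectable levels through stage 3. Your rabbit antibody already labels germaria from both parents, so it will reveal germ cells whichever allele they express. The clearly stained hybrid germaria show that your imaging is adequate, and the other markers agree with your negative calls.

Plot the number of occupied germaria divided by the number inspected, with one point per female, and supply the underlying counts. Put the antibody's identity in the legend. State there that the values describe developed ovaries, and give the proportion of females that had such ovaries separately, so that readers do not apply your percentage to every daughter.

Extensive germ cell loss is expected in these hybrids, and a majority of empty germaria is no reason to repeat the staining.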